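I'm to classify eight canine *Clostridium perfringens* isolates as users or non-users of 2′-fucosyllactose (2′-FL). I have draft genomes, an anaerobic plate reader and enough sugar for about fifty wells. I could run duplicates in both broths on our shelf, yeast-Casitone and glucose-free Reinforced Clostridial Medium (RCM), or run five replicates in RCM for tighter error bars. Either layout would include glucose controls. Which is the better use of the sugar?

The second layout spends everything on a single set of conditions. Replication reduces scatter, but if the conditions keep a trait from appearing, every replicate misses it together, and their agreement makes the miss convincing.

For me, that would mean five tidy RCM curves lying on top of the no-sugar curve, and perhaps eight isolates wrongly written off. The glucose wells wouldn't warn me, because glucose bypasses the extra enzymes or transporters that an oligosaccharide needs.

With this species the risk is real. RCM can mask 2′-FL use by strains that consume the sugar, partly or completely, in yeast-Casitone. Nobody has established why.

So I'll take duplicates in both broths, at 1% 2′-FL for 48 hours, giving each its own no-sugar, glucose and uninoculated wells. I'll compare areas under the curves within each broth. Then I'll run all supernatants on thin-layer chromatography, including those from unpromising wells, and measure acetate and butyrate. Lost sugar plus extra growth or acid in either broth earns the label "user", with the medium stated.

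If an isolate stays negative despite an intact GH95 fucosidase gene, I'll search its genome for both a signal peptide on that enzyme and a fucosyllactose transporter. I'll buy sugar for another medium if I find either.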